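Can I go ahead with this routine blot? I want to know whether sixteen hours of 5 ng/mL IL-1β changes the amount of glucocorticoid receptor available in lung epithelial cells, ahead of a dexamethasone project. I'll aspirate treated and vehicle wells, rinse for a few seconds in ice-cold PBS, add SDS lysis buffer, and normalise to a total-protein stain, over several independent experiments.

**Best answer:** A cytokine-sensitive housekeeping protein can't mislead you, because you normalise to total protein.

Rinsing off a treatment before measurement can let its effect lapse, however slowly it arose. IL-1β's roughly 30% reduction of steroid-driven nuclear receptor is like that: it needs cytokine both overnight and during the challenge, and isn't detectable after an hour in steroid alone.

Such a loss needs living cells to spend time without the cytokine, though. Yours go from treatment to lysis in seconds, in the cold, so the lysate records their state under exposure. Go ahead with the ordinary PBS rinse and lysis, and report total receptor relative to vehicle.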